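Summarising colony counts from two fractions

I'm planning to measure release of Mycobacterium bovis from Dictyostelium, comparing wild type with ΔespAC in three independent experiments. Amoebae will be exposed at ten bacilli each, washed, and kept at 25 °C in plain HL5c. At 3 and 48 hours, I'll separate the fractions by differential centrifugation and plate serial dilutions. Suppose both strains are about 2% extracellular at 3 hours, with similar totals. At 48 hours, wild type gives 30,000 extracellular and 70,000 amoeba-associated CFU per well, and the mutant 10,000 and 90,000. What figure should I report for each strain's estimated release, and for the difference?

Dictyostelium release assays were developed largely with M. marinum, which grows at 25 °C, so extracellular multiplication can masquerade as release unless suppressed. Here, explaining the threefold gap would require about 1.6 extra doublings by wild type in the medium. M. bovis grows negligibly at this temperature, particularly in HL5c, so omitting antibiotic is reasonable and avoids killing released bacilli.

The method also assumes that free bacilli stay in the supernatant while amoebae pellet intact. M. bovis can clump and sediment, and handling can break amoebae. However, the matching 2% baselines argue against appreciable breakage, and sedimentation would have to hide two thirds of the mutant's free CFU selectively to create the gap. Nothing given suggests that.

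Both strains total 100,000 CFU per well at 48 hours, so report estimated release as 30% for wild type and 10% for ΔespAC, a difference of 20 percentage points, or threefold. The increases over the 3-hour baseline are 28 and 8 points, leaving the same difference. These figures describe net release at 48 hours, since some escaped bacilli may have been taken up again.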